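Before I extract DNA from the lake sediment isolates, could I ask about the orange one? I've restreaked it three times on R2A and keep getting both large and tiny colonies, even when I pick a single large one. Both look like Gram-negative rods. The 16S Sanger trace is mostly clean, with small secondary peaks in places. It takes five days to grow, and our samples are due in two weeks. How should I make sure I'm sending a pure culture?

Treat it as mixed for now. A small companion carried along with the orange colonies is my best bet, although one strain producing two colony sizes is quite possible. Small secondary peaks can't settle it, because differing 16S copies within one genome also cause them.

Today, run 16S colony PCR on three large and three tiny colonies separately. Different sequences, beyond a few bases, mean a mixture. The same sequence with the same secondary peaks in both favours one variable strain.

At the same time, vortex a large colony thoroughly in sterile saline or dilute R2A broth and spread tenfold dilutions on R2A. This separates clinging cells better than streaking, and about 0.01% Tween 80 can help with clumps. Plate a tiny colony the same way. On day five, check under a dissecting microscope, pick well-separated colonies and replate, making enough plates to harvest directly. Extract around day ten, freeze a glycerol stock from the same material, and check the 16S from that DNA.

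If both sizes persist with matching sequences, send it. If the orange one only grows near the other, it may need a helper, so try R2A with pyruvate boosted or catalase added. Failing that, hold it for the next batch, or request extra depth and separate the genomes by binning, which works well for unrelated organisms.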